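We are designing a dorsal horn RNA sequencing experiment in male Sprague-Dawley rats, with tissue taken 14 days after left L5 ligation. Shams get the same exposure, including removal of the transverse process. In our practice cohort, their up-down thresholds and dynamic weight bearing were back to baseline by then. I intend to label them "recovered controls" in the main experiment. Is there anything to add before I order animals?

Order age-matched naive rats too, and measure how strongly every animal reacts above threshold. Up-down testing records only whether a paw withdraws near threshold, so shams can pass both your checks while remaining hyperalgesic. Support for this is thin and varies between laboratories, so test it in your cohort.

Before surgery and on day 14, take both hind paws through ascending filaments from about 0.008 to 100 g, with five applications each, at least five seconds apart. Grade responses as none (0), slight contraction (1), withdrawal (2), moving away (3), or licking or biting (4).

Interpolate the preoperative force at which each paw's mean grade reaches 1.2. From that fixed force to the strongest filament, calculate the area under max(mean grade − 1.2, 0) in both sessions. Hyperalgesia is the increase in area, with negatives set to zero. Examine the signed changes as well.

Use the label "recovered" only if the confidence interval for operated-side sham minus naive scores rules out a meaningful excess, judged from naive test-retest variation. Otherwise, write "surgical controls" or consider a four-week endpoint. Collect naive tissue either way.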